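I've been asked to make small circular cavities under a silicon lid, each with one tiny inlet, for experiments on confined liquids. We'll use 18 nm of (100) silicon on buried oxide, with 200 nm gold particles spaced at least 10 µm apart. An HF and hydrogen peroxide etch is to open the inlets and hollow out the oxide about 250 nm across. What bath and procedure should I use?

Neighbouring cavities merging would be the usual concern, but the spacing is forty times their width.

The open choice is how hard to drive the reaction, and my instinct is to be generous so that every inlet opens. Yet extra drive often buys activity at the expense of the wanted structure. I'm reminded of DNA amplification with a light-up dye, where packing in labelling sites wins early but gives a dimmer result in the end, probably because the labels interfere with each other.

For me, the thing to be generous with would be peroxide, and the bulk rule that HF-rich baths etch straight would seem to permit plenty. In a film this thin it doesn't hold. At about 0.15 M, large gold particles move across the silicon, cutting hairline slits that can run for micrometers, probably because they can't go down and still have oxidant. HF entering along a slit would give me an elongated cavity with a split lid.

Round inlets need about 20 mM peroxide with the HF kept concentrated. I'll freshly combine 160 parts water, 320 parts 49% HF and one part 30% peroxide. After protecting the backside oxide, I'll apply 10–20 µL for about a minute, under full precautions for potentially lethal HF. Differential interference contrast should show circular undercuts 200–300 nm across. If SEM of the first chip reveals slits, the next gets half the peroxide and the same HF.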